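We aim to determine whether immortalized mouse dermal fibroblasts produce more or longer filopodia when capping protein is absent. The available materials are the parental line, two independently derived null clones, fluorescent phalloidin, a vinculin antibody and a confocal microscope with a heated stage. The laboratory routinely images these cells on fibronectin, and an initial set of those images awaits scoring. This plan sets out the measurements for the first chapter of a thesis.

Scoring only the existing images could wrongly suggest that the deletion has no effect on filopodia. Null fibroblasts can respond to fibronectin with excess stress fibers and focal adhesions, although they form numerous filopodia when weakly attached. Varying the substrate is therefore the central feature of this plan.

1. Bare glass and poly-L-lysine will be the main test surfaces. Poly-L-lysine will be applied at 0.01% for 30 minutes and rinsed with water. Comparison coverslips will receive fibronectin at 20 µg/mL for one hour.
2. All three lines will be seeded sparsely on each surface, because parental morphology also depends on substrate. Serum will stay constant, as adsorbed and secreted matrix can increase adhesion to glass.
3. A pilot at 3, 6 and 18 hours will identify the earliest time when every line has attached and parental spreading is stable. These times and the poly-L-lysine recipe are unvalidated starting points.
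4. Cells will be fixed for 20 minutes in prewarmed 4% paraformaldehyde, with gentle exchanges to preserve loosely attached cells.
5. Phalloidin stacks will be projected to include raised filopodia. We will check for saturation, since null cells may be several times brighter.
6. We will record filopodia per cell and length from edge to tip. For each clone, outcome and surface, we will calculate D = null mean − parental mean, then compare D across surfaces.
7. Vinculin staining will show whether cells with few filopodia have enlarged adhesions alongside dense stress fibers. Time-lapse imaging on the weaker surfaces will separate growing filopodia from retraction fibers.

A positive D on glass or poly-L-lysine with little difference on fibronectin will be reported as a substrate-dependent increase. Its likely size is unknown. Raised membrane tension is a proposed cause of masking that this design does not test. Every finding, including a negative one, will be stated with its surface.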